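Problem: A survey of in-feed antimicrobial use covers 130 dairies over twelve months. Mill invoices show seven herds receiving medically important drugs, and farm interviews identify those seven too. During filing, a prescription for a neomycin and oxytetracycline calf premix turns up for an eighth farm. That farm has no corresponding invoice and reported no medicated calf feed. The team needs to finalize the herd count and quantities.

Likely cause: The farm may have bought the premix from its veterinarian. Such sales bypass the mill, and producers can leave brief treatments out of their answers. Because the two sources share this blind spot, their agreement cannot show that the prescription went unfilled.

Remedy:

1. Extend the search to all 130 dairies. Ask each practice they use for its sales history and prescriptions, including paper pads and those issued earlier but valid during the survey. This is the step most likely to change the answer. Question farmers again about outbreak remedies added to milk or feed.
2. Label every prescription as mill-filled, clinic-filled or unfilled. Apply the last label only after searching clinic sales.
3. Look for deliveries lacking a prescription, and retain them. Count each herd with a purchase or reported use anywhere, and tabulate unfilled prescriptions apart.
4. Recalculate drug mass as g = kg of feed × mg/kg ÷ 1000. Estimate unstated feed as head × days treated × daily intake. Use 2 kg for calf feed, 15 g of replacer powder per kg of body weight, or 2% of body weight for total dry matter. Prorate to the twelve months and express per cow-year.
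5. Query durations that equal the prescription's validity, and establish whether head counts are current or annual. Obtain absent figures from the farm.
6. Run Lin's concordance and Bland–Altman plots for medically important drugs alone. Overall totals are mostly ionophores and may barely move.

What to expect: Invoices and interviews together can miss roughly half the herds obtaining these drugs. That proportion is uncertain and must not be used as a multiplier. No such gap should appear where only mills supply them. Prescriptions miss nonprescription sales, and a sale does not establish that animals were dosed.

If clinics decline: Report "at least seven herds," explain that veterinary supplies could be missing from both sources, and list the eighth as unresolved.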